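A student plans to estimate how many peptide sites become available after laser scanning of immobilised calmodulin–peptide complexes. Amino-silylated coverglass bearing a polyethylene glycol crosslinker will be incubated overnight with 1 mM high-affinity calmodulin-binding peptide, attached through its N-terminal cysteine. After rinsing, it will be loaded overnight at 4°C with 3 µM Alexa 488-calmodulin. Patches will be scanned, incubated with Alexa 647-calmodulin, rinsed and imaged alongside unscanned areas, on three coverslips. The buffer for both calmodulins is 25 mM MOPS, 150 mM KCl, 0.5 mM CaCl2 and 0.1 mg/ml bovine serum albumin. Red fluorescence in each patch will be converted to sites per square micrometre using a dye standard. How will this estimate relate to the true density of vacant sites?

The estimate should be reasonably close to the density of vacant sites able to bind calmodulin. Subtracting the red signal in unscanned areas gives the number made available by scanning.

Overnight loading at 3 µM should essentially saturate the accessible high-affinity peptides. With 0.5 mM calcium present, these complexes dissociate slowly, so little green calmodulin will exchange spontaneously and red calmodulin will survive rinsing. Given a saturating incubation, each functional vacancy captures one red molecule. Dye density then converts to site density once the number of dyes per calmodulin is allowed for.

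Could calmodulin sticking directly to the glass supply much of the signal? That would require a poorly passivated surface, whereas here the polyethylene glycol layer resists adsorption and albumin competes for remaining sticky spots. Residual sticking also occurs in the unscanned areas, so it is measured and removed in the same subtraction. It is unlikely to alter the estimate materially, and the student can report the mean and spread across the three coverslips.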